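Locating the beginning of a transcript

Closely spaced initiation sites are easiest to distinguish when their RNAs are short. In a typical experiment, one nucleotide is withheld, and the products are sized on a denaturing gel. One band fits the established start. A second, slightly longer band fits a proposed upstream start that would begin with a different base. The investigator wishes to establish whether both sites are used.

The longer band sets only an upper limit on upstream initiation. Polymerase can slip past the first position requiring the withheld nucleotide, and if the stops are spaced like the starts, downstream RNA reaches exactly the upstream length.

Repeat the reaction with the downstream initiating nucleotide labeled with γ-32P, which marks only 5′ ends. Avoid phosphatase, and include an inactive-enzyme control for kinase activity. Label in the longer band shows that some or all of it began downstream. Until its 5′ end is identified, the upstream contribution could be zero.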